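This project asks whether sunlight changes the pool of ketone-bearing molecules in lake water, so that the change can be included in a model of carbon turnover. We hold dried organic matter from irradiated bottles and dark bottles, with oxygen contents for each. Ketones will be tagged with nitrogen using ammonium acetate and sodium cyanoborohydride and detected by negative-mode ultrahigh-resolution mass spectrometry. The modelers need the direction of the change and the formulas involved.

Establish the best reagent dose separately for irradiated and dark material before comparing them. A generous common excess does not guarantee equal labeling, because yield can pass through a maximum. Five times the best dose can give about half the nitrogen-containing signal, so a dosing difference could enter the model as ketone loss. This behavior is unexplained and rests on limited evidence, which our dose series will check.

1. We will calculate each sample's oxygen in millimoles as milligrams × oxygen mass fraction / 16.
2. Replicate 2 mg portions in 1 mL of anhydrous methanol, under argon and without sieves, will receive 0/0, 2/0.4, 10/2 or 50/10 ammonium/hydride equivalents. Hydride will follow ammonium by 30 minutes.
3. After 48 hours of stirring at room temperature, portions will be evaporated, redissolved at pH 2 in a fume hood because of hydrogen cyanide, and solid-phase extracted.
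4. We will adopt the dose at which extracted nitrogen and the nitrogen-containing share of intensity both peak, widening the series if the best dose lies at either end. New formulas must overwhelmingly contain nitrogen.
5. If conversion is inadequate, both groups will react for 168 hours at their chosen doses. We will report carbon recovery, since longer reaction lowers it while revealing only modestly more ions.
6. We will search for one to three gains of 1.0316 Da. A product will count when its ratio to its precursor exceeds the control ratio times a threshold, raised until control-versus-control detections fall below 1% of treated-versus-control detections.
7. Only then will we compare irradiated and dark bottles, judging differences against replicate variation.

The modelers will receive approximate lower bounds, with a warning that incomplete conversion limits the comparison. Unless aldehydes prove scarce in both groups, we will describe the results as ketones plus aldehydes.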